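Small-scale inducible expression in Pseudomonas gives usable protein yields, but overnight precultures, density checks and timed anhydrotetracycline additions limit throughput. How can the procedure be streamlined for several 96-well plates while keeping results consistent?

Put the anhydrotetracycline (aTc) in the medium at inoculation and start from frozen, standardised seed plates. For proteins the cells tolerate, that removes all three bottlenecks.

- Grow clones to saturation once, which roughly evens out densities, add glycerol to 15% and freeze single-use replicate plates at −80 °C.
- Make one batch of buffered rich medium with antibiotic and aTc at your usual dose. Protect it from light, which degrades aTc.
- Inoculate about 1:100 into 0.5 mL in square 2 mL wells with a multichannel or 96-channel pipette.
- Grow at 30 °C under breathable seals with humidity, at about 300 rpm on a 50 mm orbit or 900 rpm on a 3 mm orbit. Uneven aeration and evaporation cause much of the variation.
- Harvest at a fixed time, around 20 to 24 hours, with one endpoint OD reading to flag poor growers.

First compare this with your current method on a single plate, using several representative proteins, three aTc doses and two harvest times. Include wells without aTc, since an E. coli Tet cassette can be almost fully on in P. putida, though this varies between designs and labs. If those yield just as much, you can drop the inducer. Judge by soluble yield, then include a reference clone in edge and centre wells of every production plate.

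If early induction hurts growth or yield, add aTc to all plates at one fixed time, about three to four hours after inoculation. If frozen seeds lag unevenly, go back to saturated overnight plates, which still need no density adjustment.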